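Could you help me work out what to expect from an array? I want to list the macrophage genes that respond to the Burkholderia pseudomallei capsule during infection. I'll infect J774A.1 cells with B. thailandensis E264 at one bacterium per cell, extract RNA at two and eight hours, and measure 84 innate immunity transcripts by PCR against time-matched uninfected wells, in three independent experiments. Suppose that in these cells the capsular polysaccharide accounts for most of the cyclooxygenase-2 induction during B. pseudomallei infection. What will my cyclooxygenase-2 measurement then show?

Let's suppose we finish with clean amplification, quiet uninfected wells and three agreeing experiments, yet our list of capsule-responsive genes is wrong. Working backwards, those checks show that the macrophages responded to what we added. None shows that what we added carried the capsule.

That is where this plan fails. B. thailandensis shares much of its intracellular lifestyle with B. pseudomallei, but E264 lacks the major capsular polysaccharide, the 6-deoxy-heptan polymer. It has a different polysaccharide gene cluster in its place. Some variant B. thailandensis strains make a similar capsule, but E264 isn't one of them. A surrogate's differences needn't matter for every question, but here the missing feature is the very stimulus we want to study, and by our assumption it drives most of the cyclooxygenase-2 induction.

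Would we then see nothing at all? Probably not, because E264 still has lipopolysaccharide, lipoproteins and other innate stimuli that can induce cyclooxygenase-2. Against a low uninfected baseline, even this remainder could look like a convincing fold change, which we might wrongly credit to the capsule. Differences in uptake or exposure of surface ligands could alter its size, so we can't calculate an exact fraction. Our comparison with uninfected cells also combines every bacterial stimulus, so even an encapsulated strain alone wouldn't identify capsule-responsive genes.

We should expect cyclooxygenase-2 to show only the capsule-independent response at two and eight hours, probably above uninfected levels but well below what B. pseudomallei would give under your assumption. None of that signal, or any other hit on the array, will be a response to this capsule. To get the list you want, we could obtain RNA from a suitably approved laboratory comparing B. pseudomallei with an existing matched capsule-deficient mutant, accounting for uptake. Purified capsular polysaccharide, checked for endotoxin contamination, would provide a complementary test of direct responses.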